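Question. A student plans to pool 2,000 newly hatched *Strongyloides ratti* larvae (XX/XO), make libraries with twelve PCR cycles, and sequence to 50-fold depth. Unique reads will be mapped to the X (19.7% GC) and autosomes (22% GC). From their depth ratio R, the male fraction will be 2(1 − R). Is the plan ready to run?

Model answer. Sampling error is the obvious concern, but 2,000 larvae make it small.

The weakness is that proportions are read after a mixture has been copied. Members that copy badly look scarcer than they were, however thoroughly the product is sampled. Cloned promoter libraries show this pattern: the strongest variants can vanish before bacterial colonies form, possibly through toxicity, and picking more colonies cannot restore them.

Here the vulnerable member is the X, and the formula credits every missing X read to males. In amplified libraries, XX larvae can give R near 0.68, probably owing to that small GC difference. An entirely female pool would then be reported as 64% male.

The plan therefore needs a female baseline, measured locally because laboratories' findings are mixed. The student should add replicate libraries of infective larvae, all XX, with the same input, polymerase, twelve cycles, platform and filters. Their mean ratio, b, goes into m = 2(1 − R/b), which assumes that each larva contributes equal DNA.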